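A score that is easily earned can survive a heavy loss of whatever earns it. Cell biologists count parasite compartments coated with an immune protein, for instance, but a compartment can lose much of its coat and still count. Strong immune stimulation also hides inhibition, possibly by supplying excess protein. They need gentler stimulation and measurements of brightness.

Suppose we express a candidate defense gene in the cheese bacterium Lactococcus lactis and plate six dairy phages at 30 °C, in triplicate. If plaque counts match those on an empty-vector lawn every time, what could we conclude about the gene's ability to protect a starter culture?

We too are counting things that pass a threshold. Like a thinly coated compartment, an infection yielding few progeny probably still scores, so we might discard a useful gene. Plating can understate defense in enteric bacteria; in Lactococcus, that is a suspicion to test.

So far we could claim only "no reduction in plating efficiency." Multiplication in liquid can reveal stronger protection, more reproducibly, so measure it for all six phages. Infect equally growing strains at 0.001 to 0.01 phage per cell. Sample once the control has amplified at least a hundredfold, before it plateaus, then remove cells and titer on a defense-free host. Write "no defense detected" only if the yields match too.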